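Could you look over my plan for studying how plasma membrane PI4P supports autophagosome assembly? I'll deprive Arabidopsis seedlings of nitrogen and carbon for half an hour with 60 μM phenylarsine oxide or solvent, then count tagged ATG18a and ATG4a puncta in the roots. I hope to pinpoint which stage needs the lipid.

Grow extra seedlings for membrane fractionation under the same treatment. In these conditions both proteins form far fewer puncta and appear cytosolic, but a share of each stays in the crude membrane pellet, so images cannot establish failed recruitment.

Clear root lysates twice (1,600 × g, 15 minutes), pellet the membranes (137,000 × g, 20 minutes), and blot lysate, supernatant and pellet. Assay ATG8 lipidation on a separate urea gel, expecting a decrease. If puncta fall while pellet signal persists, publish both with the lipidation result and keep the affected stage open.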